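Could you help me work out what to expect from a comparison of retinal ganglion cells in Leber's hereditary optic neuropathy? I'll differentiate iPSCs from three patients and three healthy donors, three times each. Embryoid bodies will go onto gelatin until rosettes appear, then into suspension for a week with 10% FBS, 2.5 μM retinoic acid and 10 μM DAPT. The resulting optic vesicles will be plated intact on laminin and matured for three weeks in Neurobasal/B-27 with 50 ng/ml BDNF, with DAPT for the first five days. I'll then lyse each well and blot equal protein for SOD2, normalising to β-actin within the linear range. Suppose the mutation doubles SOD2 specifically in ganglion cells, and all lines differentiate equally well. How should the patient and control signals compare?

The size of the difference depends on what is in the well when you lyse it. Optic vesicles contain progenitors for the whole retina, and you are plating them intact with no purification. DAPT and BDNF favour ganglion cell differentiation and survival, but other retinal neurons, precursors and probably glia will remain. All of these contain SOD2 and β-actin, so they dilute the change. Equal differentiation gives both groups the same mixture without removing that dilution.

If ganglion cells supply a fraction f of the SOD2 in control wells, the patient-to-control ratio will be 1 + f. As rough illustrations, a 20% share gives 1.2-fold and a 50% share gives 1.5-fold. With three donors per group, the smaller difference could easily disappear into donor and blot variation. To measure the ganglion cells themselves, enrich them by THY1 sorting and check purity before blotting, or quantify SOD2 immunofluorescence in BRN3-positive cells.

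From whole wells, expect the patient signal to be higher by well under twofold, and possibly indistinguishable from controls.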